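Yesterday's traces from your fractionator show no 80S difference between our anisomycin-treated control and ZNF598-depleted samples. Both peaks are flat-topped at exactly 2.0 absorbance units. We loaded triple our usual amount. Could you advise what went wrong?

The detector almost certainly saturated. Flat tops at exactly 2.0 mean that both 80S peaks exceeded the recording range with the triple load, so any difference between them is hidden. These traces can't tell you whether depletion had an effect.

Please rerun at your usual load, matching samples by A260 against a lysis buffer blank. Aim for the tallest peak to stay below about 1.5, using a previous trace as a guide. Anisomycin or nuclease treatment can change the 80S height considerably, so check one gradient first if lysate allows. If you need the extra material for blots, split each sample across three gradients and pool matching fractions. A less sensitive range setting helps only if the limit was in the recording rather than the detector itself, and it won't fix the poorer resolution of an overloaded gradient.

The clipped peaks can't be reliably reconstructed, but check whether the raw export contains values above 2.0, in case only the display was capped. If you kept the fractions, you can also dilute those spanning the 80S, read their A260 against matching sucrose blanks, and sum them for a rough comparison. Subunit and polysome peaks that stayed on scale may be usable if well resolved, but avoid ratios involving the 80S or total area.

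If a normal load still clips, send us the files so we can check the baseline and flow cell.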